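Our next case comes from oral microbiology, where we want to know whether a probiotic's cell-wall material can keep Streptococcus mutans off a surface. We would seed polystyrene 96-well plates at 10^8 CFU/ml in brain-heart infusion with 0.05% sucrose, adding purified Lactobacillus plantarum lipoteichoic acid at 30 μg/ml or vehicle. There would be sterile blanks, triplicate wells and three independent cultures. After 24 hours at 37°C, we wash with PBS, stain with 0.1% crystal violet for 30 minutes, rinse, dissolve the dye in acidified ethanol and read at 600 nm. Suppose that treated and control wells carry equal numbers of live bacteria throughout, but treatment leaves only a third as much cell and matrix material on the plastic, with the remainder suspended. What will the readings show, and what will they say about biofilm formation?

The signal begins with cells and the matrix they make, which can either stay on the plastic or remain in the medium. Killing or slower growth would also reduce the attached material, and crystal violet alone could not distinguish that from a specific effect on biofilm. Here, however, live numbers are equal throughout, so a shortage of bacteria explains none of the difference. The missing material is suspended and leaves with the medium and PBS wash.

Washing can also remove loosely attached cells, but with identical handling the assay fairly compares what remains firmly attached. Crystal violet then binds the retained cells and matrix, and rinsing removes free dye. Lipoteichoic acid is anionic and could retain some of this cationic stain. However, a 200 μl well receives only 6 μg, much of which should leave with the liquid, so its contribution is probably small beside an established biofilm. Dye held by bare plastic is removed by blank subtraction.

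Acidified ethanol finally releases the bound dye, and 600 nm is close to its absorption peak. A very dark control could exceed the reader's linear range and compress the difference, but diluting any such extracts resolves this.

The treated wells should therefore give roughly one third of the control's blank-corrected absorbance, a reduction of about 67%. Given the equal viable counts, this correctly shows that the lipoteichoic acid inhibits biofilm accumulation on polystyrene without killing S. mutans or limiting its growth. It does not identify whether initial adhesion, matrix production or retention is the step affected.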